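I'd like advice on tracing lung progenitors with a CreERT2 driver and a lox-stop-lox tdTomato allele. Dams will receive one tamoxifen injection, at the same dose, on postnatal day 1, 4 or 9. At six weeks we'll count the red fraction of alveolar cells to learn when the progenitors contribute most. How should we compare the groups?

Measure starting recombination for each day. Measured kidney Pkd1 deletion by this route falls from about 25% to 1% across these ages. If Cre activity changes with age in lung too, poorer labeling could mimic a smaller contribution.

Your target is the reporter, so assay it in progenitors sorted independently of color, soon after each pulse. Use calibrated junction counts throughout, sensitive to 1% or less for day 9. Copy ratios, including those kidney figures, miss deletions whose excised circles persist. Compare the final red fractions only after normalizing each to its starting labeling.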